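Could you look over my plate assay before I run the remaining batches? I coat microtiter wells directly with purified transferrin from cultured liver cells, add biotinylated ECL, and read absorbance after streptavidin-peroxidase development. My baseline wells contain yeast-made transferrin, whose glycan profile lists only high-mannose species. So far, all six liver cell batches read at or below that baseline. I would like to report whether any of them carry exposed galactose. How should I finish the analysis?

Hold off on calling those batches negative. ECL can bind yeast glycoprotein with no detectable galactose, sometimes more strongly than a galactosylated form, so your baseline may conceal real positives. Reports vary between labs, so compare your yeast wells with buffer-only wells. Then treat liver cell transferrin with β1-4-galactosidase alongside a mock digest, confirm removal independently, and check equal coating with an antibody. Set the cutoff at the mean of replicate digested wells plus three standard deviations. Count a batch as positive only if it clears that value and digestion lowers its signal.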